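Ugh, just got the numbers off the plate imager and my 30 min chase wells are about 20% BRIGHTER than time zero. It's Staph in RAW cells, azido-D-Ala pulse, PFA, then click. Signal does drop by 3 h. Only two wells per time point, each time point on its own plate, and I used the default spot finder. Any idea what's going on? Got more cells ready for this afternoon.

My bet is plate-to-plate variation, since 20% is easy to get with two wells on separate plates. The spot finder could also be merging dividing cocci into brighter spots, or leftover probe could still be going into the wall.

This afternoon, stagger the pulses on one plate so that 0, 15, 30, 60 and 180 minutes are fixed together. Use four wells each, no-probe controls and one click mix. Wash three times warm, and chase duplicate sets with and without tenfold excess D-Ala.

Meanwhile, check your spot outlines. Bigger spots at 30 minutes suggest merging, so measure intensity per bacterial area, ideally using a separate stain.

If the bump vanishes in both sets, it was technical. If only D-Ala removes it, it was leftover probe. If it survives, fit from the peak.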